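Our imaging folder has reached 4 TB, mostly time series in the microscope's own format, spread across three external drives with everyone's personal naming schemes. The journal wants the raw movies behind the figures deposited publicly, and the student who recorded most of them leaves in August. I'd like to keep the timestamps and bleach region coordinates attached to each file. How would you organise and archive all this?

First copy all three drives, unchanged, to backed-up institutional storage, verify the copies with checksums, and make them read-only. Keep a second copy elsewhere, budgeting about 8 TB for each to allow growth.

Keep the native files as your masters, because exports often lose bleach regions and true frame times. Instead of renaming old files, which can break multi-file datasets, build a spreadsheet with one row per movie: unique ID, path, date, operator, sample, treatment, bleach settings and figure panel. For new work, use project folders and names such as date_sample_condition_number.

Use the student's remaining time for what only they know. Have them identify the movies behind each figure first, then annotate the rest and hand over their analysis scripts. By July, someone else should have reproduced one figure from the archive alone.

Script Bio-Formats in Fiji to extract timestamps and bleach coordinates into a matching CSV beside each movie, with units. Check a few against the microscope's software, particularly the gap across the bleach, because some formats need the vendor's export to recover these.

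Deposit only the movies underlying the paper, including all quantified replicates, in the BioImage Archive, which is free and provides an accession number. Include native files, OME-TIFF copies, the CSVs and a README. Zenodo also works for sets under 50 GB. Start the upload now, while the student can still answer queries.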